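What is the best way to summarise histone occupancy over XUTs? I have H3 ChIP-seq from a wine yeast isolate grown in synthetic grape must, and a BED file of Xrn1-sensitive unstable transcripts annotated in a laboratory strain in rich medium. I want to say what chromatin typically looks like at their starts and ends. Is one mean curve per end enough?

XUTs are defined by accumulating without Xrn1, and that response may differ in your isolate and medium. A minority of nonresponders can create a feature in the pooled curve.

Get replicated, stranded RNA-seq from your isolate and its xrn1Δ derivative in must. Normalise to ten million mapped reads, average replicates, and confirm entries where (mutant + 1)/(wild type + 1) stays near two or above. Leave poorly covered entries undecided. Plot the full, confirmed and unconfirmed sets separately, and credit XUTs only with features that hold in the confirmed set.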